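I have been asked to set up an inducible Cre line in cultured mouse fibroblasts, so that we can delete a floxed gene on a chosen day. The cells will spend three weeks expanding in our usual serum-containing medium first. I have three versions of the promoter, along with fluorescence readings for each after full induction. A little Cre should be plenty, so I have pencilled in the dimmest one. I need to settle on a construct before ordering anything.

Induced brightness does not tell me how silent a promoter is, because weakening it can also damage repression. In raffinose, yeast GALL leaks more than GAL1 despite roughly 50-fold weaker induction, probably because truncation breaks the Gal4 site pair needed for full Gal80 repression. My promoters need their own test. I will integrate each as one copy driving the same stable fluorescent protein, measure uninduced cells in our expansion medium, and subtract reporter-free cells grown alongside. I will take the tightest that induces adequately, then check the Cre line for premature deletion.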